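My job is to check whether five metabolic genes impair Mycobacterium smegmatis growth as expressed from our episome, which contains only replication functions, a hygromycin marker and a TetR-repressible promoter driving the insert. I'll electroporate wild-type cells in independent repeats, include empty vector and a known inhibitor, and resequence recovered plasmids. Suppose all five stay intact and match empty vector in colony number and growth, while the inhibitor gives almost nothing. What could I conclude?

These would be negatives from a test validated on one strong responder, and such tests can leave weaker responders below threshold. A drug dose calibrated on a sensitive form of the proteasome, for instance, undercounts a form that needs more.

With Tet promoters, the danger is that anhydrotetracycline only partly releases TetR, keeping protein below what the plasmid could make and concealing an inhibitor. But that requires TetR in the cell. My vector doesn't encode it, and neither does the wild-type host. The promoter is already unrepressed, so there is no withheld expression to uncover.

I can take the results at face value. I'll run the transformations as planned, calculate colonies per microgram relative to empty vector, and report all five as non-inhibitory at the expression achieved.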